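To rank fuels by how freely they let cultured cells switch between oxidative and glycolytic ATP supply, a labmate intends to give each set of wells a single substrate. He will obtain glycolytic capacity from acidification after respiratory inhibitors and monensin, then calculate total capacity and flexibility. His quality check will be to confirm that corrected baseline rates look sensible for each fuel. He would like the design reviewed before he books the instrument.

A baseline check comes too early to protect this ranking. MCF7 cells on glutamine read about zero for glycolysis before the drugs, yet afterward can show roughly a sixth of the glucose capacity. The usual calculation then awards around 30% flexibility on a fuel that does not feed glycolysis. Other lines and protocols need their own check.

He should include 2 mM glutamine alone, 10 mM glucose and cell-free blanks. After a 25-minute starvation, he should add fuel, 1 µM rotenone plus 1 µM myxothiazol, and lastly 100 µM monensin. Sugar-free wells that stay at blank level permit the standard analysis, provided the cells remain attached and glucose wells respond.

If they rise clearly above it, he should report their apparent capacity and build the ranking twice. One version uses the original glycolytic capacities. The other deducts the sugar-free value and recomputes total capacity and flexibility. This deduction tests sensitivity and has not been validated as a correction.

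He can keep conclusions that survive both versions. For the rest, he should compare post-drug lactate and proton output over matching intervals in glucose and glutamine wells, and drop acid that clearly exceeds lactate.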